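A peak 44 mass units too light can reveal that chlorine has replaced bromine on an electron-rich aromatic ring. Hydrochloric acid, intended only to remove a protecting group, can cause the swap, probably because bromination is reversible in acid.

An enzyme assay can mislead with no mass change at all. Iron added to support an oxygenase can turn its peroxide product into an isomer, probably by opening the oxygen–oxygen bond. In either case the procedure makes a new compound, and repetition simply makes it again.

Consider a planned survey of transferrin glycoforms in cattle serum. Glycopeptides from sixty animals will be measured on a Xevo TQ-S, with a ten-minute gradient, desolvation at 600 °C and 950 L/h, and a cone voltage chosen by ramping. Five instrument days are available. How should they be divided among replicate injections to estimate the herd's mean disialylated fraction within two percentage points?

Every replicate sends a breakable analyte through the same severe step. Any conversion there shifts all readings alike, so averaging cannot remove it. The heated source stands where the acid and iron stood, and monosialylated ions are the likely by-product. The herd's disialylated fraction could come out precise but too low.

For transferrin this remains a suspicion, and the first day should go to testing it. With antibody glycopeptides, this instrument's fragmentation depends on desolvation temperature, gas flow and somewhat on capillary voltage, so a level cone ramp cannot clear the method. Separate the native forms, then measure disialylated area P and the monosialylated area D beneath it. Explore the three settings together from roughly 400 °C, 400 L/h and 3 kV, also screening cone and offset. Fix conditions that minimize D/(D + P) with adequate signal, and use the variance at those settings to allocate replicates over the remaining four days.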